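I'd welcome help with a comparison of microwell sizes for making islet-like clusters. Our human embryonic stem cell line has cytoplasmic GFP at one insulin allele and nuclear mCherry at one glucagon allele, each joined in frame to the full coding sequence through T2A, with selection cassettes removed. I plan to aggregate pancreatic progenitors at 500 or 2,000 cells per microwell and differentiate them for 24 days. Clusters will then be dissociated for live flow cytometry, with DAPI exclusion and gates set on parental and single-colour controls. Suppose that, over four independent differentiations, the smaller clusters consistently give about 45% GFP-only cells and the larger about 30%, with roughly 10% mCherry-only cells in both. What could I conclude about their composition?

Fluorescent reporters are easiest to interpret in stable cells where reporter and partner protein track each other. Your cells are changing identity, and they store and secrete their hormones while the reporters stay behind. Brightness therefore won't measure hormone content, and a cell that recently stopped making insulin could remain green for a few days. However, you are counting positive cells, and T2A ties each reporter to translation of a very abundant endogenous transcript. For persistence to explain the gap, about a third of the green cells in small clusters would have to be former expressers, with almost none in large clusters. That is unlikely after 24 days with the same reporter in both arms. Lingering mCherry could place some maturing beta-like cells in the double-positive gate, so report that fraction too.

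Flow cytometry also grew up on blood cells, which arrive as a suspension, whereas yours must be released representatively. Larger clusters may digest more slowly or have more dead cells at their centres. Turning 45% into 30% would nevertheless require losing roughly half the GFP-only cells while sparing everything else. Clusters seeded at these sizes normally dissociate well, so I wouldn't expect that unless you see residual clumps or markedly poorer viability in one arm.

You could conclude that seeding 500 cells gives a higher proportion of insulin-expressing, glucagon-negative cells among viable cells at day 24, by about 15 percentage points or 1.5-fold, with a similar glucagon-only proportion. The balance comes from the double-negative or double-positive populations, which your plots will distinguish. Calling the GFP-only cells beta-like is reasonable, although some may coexpress somatostatin, and C-peptide, NKX6.1 and somatostatin staining would refine that label. Claims about absolute yield or maturity would need cell counts or glucose-stimulated secretion, but the composition comparison stands as planned.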